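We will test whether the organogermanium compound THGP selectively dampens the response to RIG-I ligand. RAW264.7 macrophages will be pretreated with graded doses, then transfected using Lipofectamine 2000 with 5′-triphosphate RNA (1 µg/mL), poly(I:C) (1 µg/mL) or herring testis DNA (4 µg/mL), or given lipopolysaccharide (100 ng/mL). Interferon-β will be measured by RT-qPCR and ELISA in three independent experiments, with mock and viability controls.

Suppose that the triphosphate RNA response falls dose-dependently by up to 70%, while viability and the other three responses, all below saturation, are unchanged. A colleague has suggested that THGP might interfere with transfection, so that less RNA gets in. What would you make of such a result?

The colleague's suggestion is reasonable in principle, because triphosphate RNA must reach the cytosol to activate RIG-I, and an organic acid could conceivably disturb cationic lipid complexes or their uptake. To explain the result, however, delivery would have to fall substantially, probably by something like the 70% seen in the response.

The design already tests this. Poly(I:C) and herring testis DNA are delivered with the same reagent, and their cytosolic sensors, chiefly MDA5 and cGAS, depend on the same uptake and endosomal escape. Both responses are below saturation, so a large loss of delivery should lower them too. Poly(I:C) can also signal through endosomal TLR3, but the DNA response provides a separate check on cytosolic entry. Neither changes, which makes a general transfection defect unlikely.

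A narrower possibility is that THGP impairs delivery of this RNA alone. The cargoes do differ in length and structure, but complex formation depends mainly on the phosphate backbone that they all share. THGP would have to exclude most of one RNA while sparing another given at the same mass concentration. That is not strictly ruled out, but there is little reason to expect it.

General suppression of the cells is also a poor explanation. Viability is preserved, and normal responses to the other three stimuli show that TBK1, IRF3 and interferon-β transcription and secretion remain functional. The intact poly(I:C) response further suggests that MAVS is spared.

The result is therefore best read as selective dampening of the response to RIG-I ligand, most likely at or near recognition of the RNA, and impaired transfection is an unlikely cause. It does not establish whether THGP acts on the ligand or the receptor. A pull-down of RIG-I with biotinylated triphosphate RNA across THGP doses, together with direct binding measurements for each partner, would be the useful next step.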